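Activity is underestimated whenever its signal depends on a step that the activity can skip.

Mice lacking their usual route to the coenzyme NAD+ can still make more of it when fed labelled nicotinic acid. The label is probably exchanged away en route, so counting only labelled product misses the increase.

T cells, too, can recognise healthy cells without producing much of the messenger TNFα, probably because the stimulus is too weak. Their release of granules reveals a response that someone measuring only the messenger would miss.

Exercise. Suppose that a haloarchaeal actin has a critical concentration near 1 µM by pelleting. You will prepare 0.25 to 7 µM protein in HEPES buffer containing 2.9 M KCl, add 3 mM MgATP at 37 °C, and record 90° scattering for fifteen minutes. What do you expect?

Solution. Here the skippable step, corresponding to label transfer or TNFα production, is forming strong scatterers. Pelleting, like granule release, reports by another route. The traces may therefore all be flat, wrongly suggesting that nothing assembles. Such an actin can sediment with ATP yet scatter undetectably without crowding, although how commonly is unknown.

The remedy can't be deduced from the analogies. Try 17.6% PEG 8000, which probably collects filaments into larger bundles, and check that ADP controls stay near background. Incubate for three hours, read endpoints at 315 nm, subtract PEG-containing blanks and fit the breakpoint. Expect a value close to that from PEG-free pelleting, and report both as apparent.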